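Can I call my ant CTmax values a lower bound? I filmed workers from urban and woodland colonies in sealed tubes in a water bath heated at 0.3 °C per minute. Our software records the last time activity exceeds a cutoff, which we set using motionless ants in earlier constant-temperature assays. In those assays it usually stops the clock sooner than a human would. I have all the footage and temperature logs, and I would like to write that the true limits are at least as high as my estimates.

No. On this ramp, your estimates are more likely to be too high.

The software makes two opposing errors. It misses faint twitches, which makes endpoints early, and it accepts bubbles, debris or flicker, which makes them late. One false detection after coma is enough. A long recording in warming water can plausibly produce artifacts that your constant-temperature cutoff does not cover, so the bias can reverse between assays.

Temperature error equals ramp rate times timing error. For you, a blip five minutes late adds 1.5 °C. Support for the upward bias is limited and its cause is inferred, so there is no standard amount to subtract. Check your own setup as follows.

1. Film dead ants or empty tubes through the entire ramp and see whether noise grows with temperature. Set a cutoff for this species and this assay.
2. Add up activity in bins of roughly 15 seconds, subtract the cutoff, and replace negative values with zero.
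3. Graph each ant's activity against measured temperature. Look for a peak and then a collapse, and watch the footage wherever the endpoint comes much later. Tight clusters also deserve a look, since they can mark a shared artifact or the end of filming.
4. Hand-score some ants from both habitats in each assay type. Calculate automated minus manual values, then test for a method effect and a method-by-habitat interaction. This step matters most, because it establishes the direction of your error.
5. Score the last crossing of the tube's midline too, using the same body reference for observer and software. State how many ants never cross.
6. Compare total distance moved, which may show habitat differences that last movement misses.

Your habitat ranking may well survive. Until you have validated the values, present them as relative measures with a probable upward bias.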